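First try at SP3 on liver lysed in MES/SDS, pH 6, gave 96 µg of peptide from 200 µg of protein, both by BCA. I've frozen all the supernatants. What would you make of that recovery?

That's a reasonable first result. SP3 captures protein well from MES/SDS at pH 6, and a working prep can yield about half as peptide after washing, digestion and elution losses. BCA also responds differently to proteins and peptides, and liver lysate contains interfering substances that can inflate the input reading.

You have plenty for LC-MS, so run 0.5 to 1 µg. If identifications and missed cleavages look normal and replicate yields agree, carry on.

If you need more material, run the first supernatant on a gel after evaporating the ethanol, alongside equivalent input and a hot SDS extract of the beads, if you kept them. Protein in the supernatant calls for better binding, using 10:1 beads to protein and up to 80% ethanol. Protein on the beads calls for better dispersal and overnight digestion with 1:50 trypsin. Otherwise, the supernatants can stay frozen.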